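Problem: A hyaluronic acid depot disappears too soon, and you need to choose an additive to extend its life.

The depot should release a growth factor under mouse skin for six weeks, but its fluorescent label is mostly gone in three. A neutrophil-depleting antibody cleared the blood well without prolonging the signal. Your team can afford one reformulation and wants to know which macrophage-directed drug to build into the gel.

Likely cause: The target has been chosen too early. Neutrophils that survive antibody treatment keep entering implants and may supply enough oxidant for full-speed breakdown. You could spend your only reformulation on the wrong cell.

Remedy: Establish the mechanism first, giving priority to steps 3 and 4.

1. Express each depot's fluorescence as a fraction of an early baseline. Note any plateau and the time to half signal.

2. Recover depots early and around the control half-life. Count neutrophils with intracellular Ly6G staining, since the antibody can mask surface Ly6G. Divide treated by control counts, and regard even a few percent as possibly sufficient. If you try intraperitoneal clodronate, count depot macrophages too, because they can persist while blood monocytes plunge.

3. Implant gp91phox-deficient mice alongside controls matched for sex and background. These mutants lack the phagocyte oxidative burst. If it drives clearance, expect their depots to last months instead of weeks.

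4. Irradiate normal mice, transplant stem cells, and implant depots. Collect some during the plateau and others at the first decline, checking whether neutrophil arrival accompanies breakdown.

5. Place oxidized alginate in irradiated and healthy hosts. It degrades by hydrolysis, so the rates should match. A delay would suggest a broader effect of irradiation.

Decision: If the mutants retain their depots and breakdown resumes with neutrophil return, functional neutrophils probably matter, and protection against oxidants is the sensible reformulation to test. If the mutants clear depots normally, investigate enzymes or hydrolysis. With only the antibody result, leave the target undecided.

Limits: Support for this approach comes from small groups and one material at one site. Both interventions affect other cells, so macrophages remain candidates. Before committing to a neutrophil-only drug, test neutrophil-restricted deletion or rescue with normal neutrophils.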